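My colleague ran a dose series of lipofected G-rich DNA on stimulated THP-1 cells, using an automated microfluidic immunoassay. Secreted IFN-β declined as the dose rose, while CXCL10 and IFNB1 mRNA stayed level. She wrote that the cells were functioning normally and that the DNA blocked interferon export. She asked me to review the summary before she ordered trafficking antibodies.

That summary could mistake a failure of protein synthesis for an export block. CXCL10 can escape global translational shutdown in these cells, so its steady output establishes neither health nor normal translation.

Before ordering antibodies, she should measure viability and compare polysome profiles with a matched oligonucleotide control at about eight hours. Polysome loss would show global shutdown. Spike-normalized RT-qPCR across the fractions would then reveal whether IFNB1 shifts lighter while CXCL10 shifts heavier, indicating escape. Export becomes the better lead if translation proves normal.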